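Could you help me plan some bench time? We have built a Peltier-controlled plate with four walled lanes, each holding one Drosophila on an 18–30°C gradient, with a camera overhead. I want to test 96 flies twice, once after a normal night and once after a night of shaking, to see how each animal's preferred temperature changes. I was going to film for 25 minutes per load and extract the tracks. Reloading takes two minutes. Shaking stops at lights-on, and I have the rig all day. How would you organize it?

I would replace each film with one photograph taken at three minutes. Your flies are alone in their lanes, and isolated flies settle by about then. Filming for longer should give you much the same preference.

Your current plan needs 24 loads of 27 minutes, or nearly eleven hours. Preference rises over the light period, and the warm shift caused by sleep loss can vanish after two hours of recovery sleep. Most of your shaken flies could recover while waiting.

1. Calibrate position against temperature in every lane with a contact probe. Coat the walls and lid with Fluon, making sure the camera can still locate the flies. Hold the lighting constant, with the room near 25°C and humidity at 50–65%.
2. Validate the timing, since it rests on limited work with wild-type flies on another apparatus. Compare 3, 10 and 20 minutes, starting with about a dozen spare flies per duration. Include shaken flies, and watch for sluggish ones stuck at the cold end. Extend the wait only if the drift matters against an expected shift of roughly 1–2°C.
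3. Book a fixed two-hour slot. Capacity is lanes × window ÷ (trial + handling), so 4 × 120 ÷ 5 gives 96 flies. Split them into two cohorts if you want some slack.
4. Give half the flies the shaken night first and half the normal night first, with several recovery days between tests. Put two flies from each condition in every load, rotating lanes.
5. Stagger the shaking so that it ends the same short interval before each load.
6. Load the lanes, leave them undisturbed for three minutes, take the photograph and convert positions to temperatures. Retrieve the flies and recheck the gradient.
7. Retest each fly at the same time of day, subtract its rested value from its shaken value, and report the mean change with a confidence interval.

Save the video for questions about movement itself.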